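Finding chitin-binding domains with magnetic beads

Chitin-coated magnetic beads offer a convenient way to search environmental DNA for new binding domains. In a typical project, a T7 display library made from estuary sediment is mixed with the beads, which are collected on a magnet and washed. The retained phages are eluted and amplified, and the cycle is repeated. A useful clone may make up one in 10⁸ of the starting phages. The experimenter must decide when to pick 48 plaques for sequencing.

Schedule eight rounds. Carbohydrate binders may gain only 10- to 15-fold per round, even with multivalent display. The customary three rounds would leave this clone at about one in 30,000 at best, far too scarce for 48 picks.

Calculate the rounds as n = log(target odds / starting odds) / log(E), where odds are f/(1−f) for clone fraction f, and E is net enrichment, including amplification. Reaching 10% takes six or seven. This range for E rests on limited evidence from coated wells, so check your beads with a known binder diluted into insertless phage.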